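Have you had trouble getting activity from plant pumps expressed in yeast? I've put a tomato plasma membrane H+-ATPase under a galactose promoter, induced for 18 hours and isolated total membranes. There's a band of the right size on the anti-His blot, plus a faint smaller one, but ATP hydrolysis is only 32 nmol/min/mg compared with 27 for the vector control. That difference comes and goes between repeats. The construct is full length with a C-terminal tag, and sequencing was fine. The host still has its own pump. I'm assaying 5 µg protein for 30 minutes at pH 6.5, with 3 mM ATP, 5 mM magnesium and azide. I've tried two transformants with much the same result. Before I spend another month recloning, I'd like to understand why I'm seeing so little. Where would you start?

My best bet is that your pump is largely autoinhibited, and its small signal is lost against the host's Pma1. Plant H+-ATPases have an inhibitory C-terminal domain, and a tag there can block the 14-3-3 binding that normally relieves it. Your 32 versus 27 is effectively no difference.

1. Test autoinhibition first, using your existing membranes. Titrate lysophosphatidylcholine at about 25 to 200 µg/ml in both preps, at pH 6.5 and 7.0, where Pma1 contributes less. A larger gain in the tomato sample suggests a working but inhibited pump. The lasting fix is deleting roughly the last 90 residues and moving the tag to the N-terminus.

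2. Check the assay in the same experiment. Your difference amounts to just 0.75 nmol phosphate per tube, and even the control is low for membranes containing Pma1. Try 10 to 20 µg protein, check linearity, and measure the activity sensitive to 100 µM vanadate. Add 50 mM potassium nitrate and 0.2 mM molybdate to suppress vacuolar ATPase and phosphatases, and try 0.05% Brij 58 to expose ATP sites in sealed vesicles. If the control stays low, remake the membranes cold with fresh protease inhibitors and assay them that day. Sugar starvation during harvest and frozen storage both lower Pma1 activity, so compare fresh and thawed portions to see whether your pump also suffers from freezing.

3. The pump may be scarce or held in the ER, as plant pumps often are in yeast. A visible His band can represent very little protein. Blot and assay fractions from a sucrose step gradient. An ER pump can still be active, and that fraction carries less Pma1.

I wouldn't chase the faint band, which is probably minor proteolysis. Since it retains the tag, it is unlikely to be an activated, tailless pump.

If nothing emerges, make the truncation alongside a catalytically dead control and use a host such as RS-72, whose own PMA1 is galactose dependent. Express your pump from a constitutive promoter and shift to glucose, which depletes Pma1 and gives you a growth test before you prepare any more membranes.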